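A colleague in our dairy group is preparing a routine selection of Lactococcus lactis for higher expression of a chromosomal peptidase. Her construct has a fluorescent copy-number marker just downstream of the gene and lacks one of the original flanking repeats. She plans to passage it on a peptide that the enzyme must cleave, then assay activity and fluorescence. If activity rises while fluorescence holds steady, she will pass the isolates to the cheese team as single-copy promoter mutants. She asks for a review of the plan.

The marker sits beside the peptidase gene, but only the peptidase is under selection. A duplication can therefore be beneficial without including the marker. In E. coli selected for higher galK expression, some clones amplify the gene while the adjacent marker stays unchanged, even with a flanking repeat removed. This is not established for her Lactococcus locus, where she should treat it as possible.

She should streak each candidate population, choose a high-activity colony and an ordinary sibling, and extract genomic DNA after overnight growth in the selection medium. Next comes triplicate qPCR of the peptidase gene itself and a distant reference, with the single-copy parent as calibrator. A genomic dilution series supplies each primer pair's per-cycle amplification factor, E. The Pfaffl copy number is E_peptidase^ΔCt_peptidase / E_ref^ΔCt_ref, taking ΔCt as parent minus isolate. Dosage above the sibling and parent means amplification and calls for retesting all similar isolates.

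She should also sequence the promoter from the same DNA, and send the cheese team only isolates with one copy and a promoter change under her proposed label.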